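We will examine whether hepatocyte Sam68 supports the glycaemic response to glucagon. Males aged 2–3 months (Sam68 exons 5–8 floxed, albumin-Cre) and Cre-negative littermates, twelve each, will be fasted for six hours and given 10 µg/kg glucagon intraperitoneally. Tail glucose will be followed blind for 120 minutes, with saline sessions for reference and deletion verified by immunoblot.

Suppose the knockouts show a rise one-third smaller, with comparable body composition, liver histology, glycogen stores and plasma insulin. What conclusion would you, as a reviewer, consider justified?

If this conclusion proved wrong despite clean controls, I would look first at Cre, because only the knockouts carry it. The transgene would have to cut the glucagon response by a third while leaving histology, glycogen and body composition normal. Albumin-Cre alone is generally metabolically unremarkable, so I think that unlikely. A Cre-only group would close the gap, but I wouldn't make acceptance depend on it.

I would next ask whether the rise really reflects glucagon. Injection and tail sampling raise glucose through stress, and a different starting glucose can distort percentage changes. The saline sessions address the first, and absolute increments address the second. A hepatocyte deletion is unlikely to produce a handling difference of this size that appears only on glucagon days. I would want the raw curves and the saline-corrected incremental areas.

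The likeliest route to a wrong answer is assigning a mechanism that tail glucose cannot reveal. After six hours of fasting, the liver still holds glycogen, and the early response to glucagon is largely glycogenolysis, with gluconeogenesis contributing too. Equal stores rule out a shortage of glycogen but say nothing about how quickly it is mobilised. Blood glucose also reflects disposal, although comparable insulin and body composition, with a deletion confined to the liver, make reduced hepatic output much the likeliest explanation.

As a reviewer, I would accept that hepatocyte Sam68 is needed for the full glycaemic response to this dose of glucagon in young adult male mice. It contributes without being essential, since two-thirds of the response remains, and the deficit is not explained by depleted glycogen, overt liver damage or higher insulin. I would ask for signalling or flux measurements only if the authors went on to claim a particular pathway, such as gluconeogenic transcription.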